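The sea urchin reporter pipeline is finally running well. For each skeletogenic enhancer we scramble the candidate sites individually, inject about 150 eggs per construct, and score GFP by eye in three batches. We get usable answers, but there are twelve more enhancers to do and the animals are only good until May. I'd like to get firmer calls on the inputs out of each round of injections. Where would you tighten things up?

I'd put the effort into barcoding the constructs and injecting them as pools, with an RNA readout. Scoring mosaic embryos by eye catches dead enhancers but easily misses a twofold input. The tag system from Nam and Davidson was built for this in urchins, with about a dozen constructs read by qPCR, or over a hundred by NanoString.

Pool each wild type with its mutants, a basal promoter control and one known skeletogenic enhancer, keeping total DNA and carrier at your current dose. Collect 150 to 200 embryos per time point, extract RNA and DNA from the same lysate, and divide each tag's expression by its DNA copies to correct for incorporation. Keep the three batches from different parents, since those buy more confidence than extra eggs. Coinjected constructs concatenate and can influence each other, so first try an enhancer you've already solved, with two tags on the wild type to show the noise.

I'd also change the order of mutagenesis. Knock out all sites for one factor together, starting with Ets1 and Alx1, and split them only where it matters, because single scrambles miss redundant inputs. Confirm hits with a second, different substitution. Where a key site lies near an end, also truncate past it. If the scrambles silence but the truncation works, the damaged region may be disabling the rest, or you may have removed a real activator along with a neighboring repressor. For those cases only, invert 50 to 80 bp around the site and, separately, mutate its neighbors, each with and without the scramble. Rescue by inversion suggests local disruption, while rescue by a neighboring mutation suggests a repressor. To name the factor, inject the pool alongside its knockdown: the wild type should fall, while the site mutant should change little more. Sample early, since losing either factor changes skeletogenic fate.

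Keep microscopy for the hits and suspected repressor sites, as tags won't reveal ectopic expression. Score blind at a fixed stage, with a coinjected dye, and record skeletogenic and ectopic expression separately. GFP spreads through the skeletogenic syncytium, so counting green cells overstates how many express it.

If tagging would take more than about a month, stay with individual injections, add a wild type mCherry reporter, and measure green to red ratios at fixed exposure. Either way, order the constructs now and freeze lysates as you go, because those can be measured after May.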